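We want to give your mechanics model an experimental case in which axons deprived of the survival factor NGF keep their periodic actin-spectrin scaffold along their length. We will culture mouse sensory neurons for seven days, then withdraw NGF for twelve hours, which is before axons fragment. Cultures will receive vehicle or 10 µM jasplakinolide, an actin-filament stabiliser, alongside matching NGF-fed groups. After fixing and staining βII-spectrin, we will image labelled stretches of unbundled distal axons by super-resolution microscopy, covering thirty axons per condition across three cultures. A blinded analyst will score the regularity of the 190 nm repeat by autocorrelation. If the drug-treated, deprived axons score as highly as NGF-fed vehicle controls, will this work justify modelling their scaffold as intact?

Autocorrelation measures how regularly the spectrin that is present repeats. Because it is normally scaled to the signal's own variance, an axon could lose much of its spectrin and still score well, provided the remainder stayed at 190 nm spacing. A mechanical model depends on how many links carry load and whether they connect along the axon, and regularity establishes neither.

The choice of labelled stretches compounds this. In fed axons, labelling should be nearly continuous, so the imaged stretches represent the whole. In deprived axons, spectrin may be lost in patches before any fragmentation, and those patches would be passed over because they are unlabelled. The comparison would then set typical control segments against the best surviving treated segments. Jasplakinolide could hold the remaining actin rings in register without preventing spectrin cleavage or loss elsewhere. Blinding the analyst cannot repair a selection already made at the microscope, and even short gaps matter mechanically, since segments bear tension in series.

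A direct drug effect on regularity is less worrying, because the NGF-fed jasplakinolide group would reveal it. Thirty axons across three cultures should also expose a large loss of periodicity, provided cultures are treated as the replicates. More axons chosen in the same way would not remove the sampling bias.

An equal score would therefore justify modelling locally preserved periodicity, but not an intact scaffold along the axon. I am sure that the measurement could miss patchy loss, although whether such loss occurs here remains uncertain. Select and trace axons with an independent membrane or cytoplasmic marker, without looking at the spectrin channel. Then measure spectrin intensity per unit length and the fraction of that length with periodic labelling, counting dark stretches and using identical staining and imaging settings. If amount and coverage also match the fed controls, a continuous scaffold is a reasonable model for the drug-treated axons. Otherwise, the model should include the measured thinning and gaps.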